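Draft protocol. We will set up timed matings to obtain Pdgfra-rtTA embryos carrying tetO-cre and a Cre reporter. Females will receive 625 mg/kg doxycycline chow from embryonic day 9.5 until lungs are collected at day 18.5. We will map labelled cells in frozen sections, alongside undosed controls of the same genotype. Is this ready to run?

Comments. Dosing one animal to label another invites a question about coverage, since missed cells shrink a lineage's apparent reach. In cortical tracing, for instance, neurons that small injections miss can be assigned to the wrong class. Nursing pups reportedly suffer a labelling shortfall on maternal chow, probably through poor transfer in milk, and so are injected at birth.

Your whole labelling period falls before birth, however. The drug crosses the placenta, and maternal chow alone is effective at that stage. The protocol is ready.

1. Date the pregnancies by plug.
2. Supply the chow from day 9.5.
3. Collect at day 18.5 and compare with the undosed controls.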